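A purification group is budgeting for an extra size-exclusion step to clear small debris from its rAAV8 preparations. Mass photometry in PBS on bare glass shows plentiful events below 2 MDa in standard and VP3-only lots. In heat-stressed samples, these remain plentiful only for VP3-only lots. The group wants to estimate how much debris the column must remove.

Begin by calculating departures/(arrivals + departures) from mirrored negative and positive capsid peaks. Transient contacts apparently create small signals of both signs, so apparent debris equals real debris plus a background that follows this ratio. Blanks lack capsids and miss it. Heating anchors VP1/VP2-containing capsids, leaving only VP3-only lots looking dirty. Hence, if both low-mass spreads track the ratio, there may be nothing to remove, and sedimentation velocity should decide. Heat can also free DNA and selectively deplete full capsids, so test genome-sized peaks with nuclease, and infer ejection only using verified empty-free material or an internal standard.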